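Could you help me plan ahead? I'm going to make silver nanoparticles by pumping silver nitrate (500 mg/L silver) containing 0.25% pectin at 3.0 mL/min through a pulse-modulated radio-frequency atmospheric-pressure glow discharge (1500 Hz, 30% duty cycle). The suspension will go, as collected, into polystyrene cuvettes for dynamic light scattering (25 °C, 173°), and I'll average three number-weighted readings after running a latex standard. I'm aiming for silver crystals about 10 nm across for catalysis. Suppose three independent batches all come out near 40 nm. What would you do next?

Dynamic light scattering measures how fast particles diffuse and converts that into a hydrodynamic diameter, which includes everything that travels with the silver. Pectin stabilises the particles by adsorbing as long, charged, water-swollen chains. Could that coat explain a 30 nm gap? A 10 nm core would need a layer 15 nm thick, which is quite plausible for pectin. Free pectin at 0.25% also raises the viscosity, inflating the size further if the software assumes water. Number weighting, the latex standard and agreement between batches remove neither effect.

I would therefore keep the synthesis as it is and measure the silver directly, because a 40 nm reading fits coated 10 nm crystals, small clusters or larger cores. Dry a diluted drop of each batch on a grid for transmission electron microscopy, where silver appears dark and pectin barely shows, and size a few hundred particles. X-ray diffraction line broadening can give a rough check of crystallite size. If the cores are near 10 nm, go on to catalysis. Adjust the precursor, pectin or flow only if the cores themselves are too large.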